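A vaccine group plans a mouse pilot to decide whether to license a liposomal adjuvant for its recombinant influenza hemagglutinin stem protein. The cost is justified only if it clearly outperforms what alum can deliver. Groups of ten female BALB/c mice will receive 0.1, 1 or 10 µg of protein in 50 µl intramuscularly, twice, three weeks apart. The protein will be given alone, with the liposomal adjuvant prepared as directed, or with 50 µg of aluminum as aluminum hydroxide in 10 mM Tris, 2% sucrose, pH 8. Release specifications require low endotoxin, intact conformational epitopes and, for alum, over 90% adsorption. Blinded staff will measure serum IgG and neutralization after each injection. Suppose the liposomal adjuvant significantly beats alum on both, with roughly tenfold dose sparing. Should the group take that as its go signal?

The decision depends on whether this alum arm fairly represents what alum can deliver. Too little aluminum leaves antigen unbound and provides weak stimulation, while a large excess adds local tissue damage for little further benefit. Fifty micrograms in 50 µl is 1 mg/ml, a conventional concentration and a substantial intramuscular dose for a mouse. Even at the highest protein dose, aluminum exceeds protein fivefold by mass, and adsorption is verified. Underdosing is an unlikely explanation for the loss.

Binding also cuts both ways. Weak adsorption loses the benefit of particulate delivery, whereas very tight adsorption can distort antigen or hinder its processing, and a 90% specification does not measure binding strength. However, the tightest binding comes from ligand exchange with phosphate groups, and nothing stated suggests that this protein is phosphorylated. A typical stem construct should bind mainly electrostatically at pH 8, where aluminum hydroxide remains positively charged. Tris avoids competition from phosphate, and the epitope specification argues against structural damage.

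These checks concern the protein, leaving the state of the adjuvant itself unexamined. Aluminum hydroxide is a suspension of charged particles whose clumping depends on the surrounding ions. Dilute Tris with uncharged sucrose supplies very few, and no release specification describes the resulting particles.

It would be reasonable to guess that tissue fluid erases any difference after injection, and argument cannot settle the matter. The contrary has been found only by experiment, and the evidence is limited. For hemagglutinin stem protein in mice, alum made up with near-physiological salt can be substantially more potent than its low-salt counterpart, even when both adsorb over 90%. Whether clumping explains this is unproven, and the size of the gain must be measured for this construct.

A tenfold advantage over the planned arm therefore would not establish an advantage over what alum can deliver, and the group should withhold its go signal. The pilot should include 50 µg of aluminum in the same buffer plus 140 mM NaCl, at each of the three protein doses and on the same schedule, with mixing and holding times standardized. Comparing the two alum series will show what omitting salt costs. The purchase should proceed only if the liposomal adjuvant clearly beats the stronger series in IgG and neutralization.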